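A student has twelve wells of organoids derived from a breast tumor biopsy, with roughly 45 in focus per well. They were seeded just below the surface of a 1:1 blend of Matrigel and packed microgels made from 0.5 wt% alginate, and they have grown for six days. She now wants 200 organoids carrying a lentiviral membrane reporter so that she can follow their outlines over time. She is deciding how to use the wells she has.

Question 1. Must she extract the organoids to label them?

No. She can put the vector into the culture medium and expect most organoids to respond. Extraction would make sense for pure Matrigel, which blocks nearly all transduction after setting. This blend is far more accessible than either its Matrigel content or the pore size of conventional alginate would suggest.

Question 2. Does she have enough wells?

She probably does. The number required equals the target divided by the product of organoids per well and positive fraction. Taking 0.8–0.9 gives 200 / (45 × 0.9) to 200 / (45 × 0.8), or five to six wells. The remainder can support a pilot.

Question 3. What should that pilot establish?

It should fix dose and exposure and supply her own positive fraction, since the expected value comes from only one organoid type with one reporter. She needs vector-free, pure Matrigel and suspension-transduced controls. Several days later, she should count positive organoids at different depths and labeled cells within each, because patchy expression could leave outlines incomplete.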